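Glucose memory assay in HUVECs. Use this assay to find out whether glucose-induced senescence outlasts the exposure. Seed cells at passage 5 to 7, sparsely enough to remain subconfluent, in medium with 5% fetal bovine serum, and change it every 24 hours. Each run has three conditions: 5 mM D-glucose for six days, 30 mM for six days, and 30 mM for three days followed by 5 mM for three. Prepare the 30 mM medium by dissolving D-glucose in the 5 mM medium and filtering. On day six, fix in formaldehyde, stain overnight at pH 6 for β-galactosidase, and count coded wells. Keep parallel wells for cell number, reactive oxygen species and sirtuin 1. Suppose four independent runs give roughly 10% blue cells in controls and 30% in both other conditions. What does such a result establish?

Senescent cells expand their lysosomal compartment and accumulate enough β-galactosidase to stain blue at pH 6, where most proliferating cells stain weakly or not at all. Keeping cultures subconfluent avoids the staining caused by crowding, and fixing all wells on day six matches their time in culture. The switched wells test persistence: if the response needed continued high glucose, their blue fraction should fall towards the control value.

The added glucose also raises osmolality, so consider whether that could account for the result. An extra 25 mM adds about 25 mOsm/kg to a medium of roughly 290, a rise of about 9%. Cells compensate for a shift this small by regulating their volume, and glucose entering through transporters reduces the gradient further. Lasting osmotic growth arrest generally takes a much larger increase, roughly 100 mOsm/kg or more. Osmolality is therefore an unlikely explanation for a tripling of blue cells, although a matched mannitol condition would be needed to exclude a contribution formally.

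The result shows that three days in 30 mM glucose raises senescence-associated staining about threefold, and that the increase is still present three days after the return to 5 mM, at the same level as with continuous exposure. By this marker, glucose-induced senescence outlasts the exposure. Report the percentages from each of the four runs, and use the parallel wells to see whether reduced cell number, raised reactive oxygen species and lowered sirtuin 1 persist with it.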